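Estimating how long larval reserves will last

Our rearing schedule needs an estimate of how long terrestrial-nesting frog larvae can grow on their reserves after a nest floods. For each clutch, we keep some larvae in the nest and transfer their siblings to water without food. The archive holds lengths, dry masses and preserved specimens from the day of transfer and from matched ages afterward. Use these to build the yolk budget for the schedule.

Growth records from unfed larvae can include growth from food. In apparently clean water, larvae may fill their guts and defecate within two days, while nest siblings stay full of yolk. A budget that credits everything to yolk may overstate what the reserves can support.

1. Photograph both groups from below under a dissecting microscope, opening opaque bellies, because size cannot reveal what a larva swallowed.
2. Score yolk, foreign material and feces separately against the nest siblings, because yolk loss and ingestion can overlap.
3. Build the budget only from ages before ingestion appears. Later growth cannot safely be assigned to faster or more efficient yolk use.
4. For each clutch and treatment, divide dry tissue gained by dry yolk lost. Exclude swallowed material from both, since it is easily weighed with yolk in the gut coils.
5. If too few ages remain, repeat with rinsed larvae, filtered water and frequent container changes. Inspect again, since these measures may fail.

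These precautions rest on qualitative evidence from one species, so let our own specimens set the cutoff.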